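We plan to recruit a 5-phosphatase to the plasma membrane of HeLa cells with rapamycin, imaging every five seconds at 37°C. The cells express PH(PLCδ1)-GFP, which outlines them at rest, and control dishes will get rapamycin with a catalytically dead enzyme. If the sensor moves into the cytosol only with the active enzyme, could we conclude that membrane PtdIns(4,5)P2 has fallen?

People will ask about rapamycin's own effects, but your dead-enzyme dishes cover those.

You are inferring a chemical change from a probe's position, which can miss changes if the probe never engages its target. In Arabidopsis roots, this kind of sensor can sit in the cytosol while an induced kinase greatly raises the lipid.

Your sensor, however, starts out bound to the mammalian plasma membrane, where its release on PtdIns(4,5)P2 depletion is textbook behaviour. The binding step is already satisfied.

So yes, draw the usual conclusion. Record a minute of baseline, add rapamycin, and follow the membrane/cytosol ratio for several minutes. Normalise each cell to its own baseline, repeat on independent days, and report a fall relative to the dead enzyme as depletion of plasma membrane PtdIns(4,5)P2.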